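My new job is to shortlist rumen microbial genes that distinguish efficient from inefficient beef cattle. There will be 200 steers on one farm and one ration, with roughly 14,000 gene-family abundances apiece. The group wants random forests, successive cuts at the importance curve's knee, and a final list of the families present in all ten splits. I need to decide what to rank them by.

Feed differences are the obvious confounder, but these animals all eat the same ration. The fragile part is taking only the overlap of several selections. Overlap shrinks quickly when items shuffle around a threshold, even if each selection is perfectly useful by itself.

Gene families that travel in the same genomes could trade places from split to split. I might lose whole pathways linked to efficiency and see no warning in the AUC.

In human microbiome data, the metric can determine whether any overlap remains, with averaged Gini tending to be more reproducible than SHAP. Reports are mixed even there, so for cattle it's only a suspicion, which I'll test by comparing selection frequencies for both on the same splits.

My default will be 20 forests per training set, with different seeds and validation subsets, and a knee cut on their mean normalised Gini importance. I'll stop by round five and save everything along the way. If the steers are easy to classify, accuracy could hold while useful genes disappear, so a tiny list at the best AUC will send me back to earlier rounds.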